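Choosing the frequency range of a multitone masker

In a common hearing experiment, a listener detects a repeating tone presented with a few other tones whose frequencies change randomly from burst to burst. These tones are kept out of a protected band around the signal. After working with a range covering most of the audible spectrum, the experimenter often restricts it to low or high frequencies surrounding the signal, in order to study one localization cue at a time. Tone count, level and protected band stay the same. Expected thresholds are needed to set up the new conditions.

Allow for thresholds to rise by roughly 20 dB when the range shrinks to about three octaves around the signal.

This is much more than energy suggests. For log-uniform draws, nearby energy increases by 10 log10(old width/new width) dB, with both widths in octaves and the protected band omitted. The answer is usually around 5 dB. Detection, however, also depends on perceptual segregation. Most listeners easily hear the signal apart from a broadly scattered masker, and that ease largely vanishes with the narrow range. Masking can then equal that from tones inside the protected band. Confusable neighbors may be responsible, although the mechanism is unsettled.

1. Convert each threshold to decibels above that listener's quiet threshold. Expect the largest losses in those with the least masking, and therefore a more uniform group after narrowing.
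2. Run an energetic reference, using identical tone count, level and timing but frequencies within a third of an octave of the signal. Treat the result as the first forecast of the narrow-range, co-located threshold. Place staircase starts and limits above it, or use the 20 dB allowance until you have it.
3. Interleave the two ranges within listeners. Add a condition that equates tones per octave to tell bandwidth and density apart.
4. Find spatial release separately for each range by subtracting the separated threshold from the co-located one.
5. Look for individual floor effects. Release can grow from a few decibels to tens of decibels with a low-pass masker, because there is now masking to remove. A high-pass masker may mask strongly and still yield little release.

The allowance comes from limited evidence, so confirm it in a counterbalanced pilot. Expect less change if baseline masking is already strong, as with frequencies held fixed across bursts. The figure is untested for noise, speech and dense maskers, and does not apply to a band far from the signal.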